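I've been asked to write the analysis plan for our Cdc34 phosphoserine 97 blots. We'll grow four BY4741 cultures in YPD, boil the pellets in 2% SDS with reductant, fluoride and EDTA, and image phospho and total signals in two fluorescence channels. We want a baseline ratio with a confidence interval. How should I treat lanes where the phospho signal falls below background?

Dividing by total protein corrects only for losses that affect both signals alike. If processing removes just the numerator, the ratio falls while the lane looks properly loaded. Whether I entered zeros or detection limits, four cultures could then agree on a baseline that is far too low.

This site is vulnerable in just that way. Cells heated in SDS can yield total Cdc34 with no serine 97 signal, even with inhibitors, though why remains unexplained. I can't assign blanks a value until I know what they mean.

I'll have one culture split between our boiling method and cold glass-bead lysis in Triton buffer with inhibitors, loaded unheated. We'll run 50 µg of each side by side. If only the bead extract shows a specific band, I'll treat the hot SDS blanks as preparation failures and calculate the baseline from four bead-lysed cultures.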